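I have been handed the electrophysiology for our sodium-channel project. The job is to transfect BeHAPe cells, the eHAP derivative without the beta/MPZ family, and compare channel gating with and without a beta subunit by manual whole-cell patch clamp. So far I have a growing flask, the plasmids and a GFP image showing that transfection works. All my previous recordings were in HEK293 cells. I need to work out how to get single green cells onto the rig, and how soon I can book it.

Most people would resuspend the cells in fresh medium and triturate until the clumps disappear. In BeHAPe cells, both steps promote membrane blebs that can prevent gigaohm seals, and putting beta subunits back will not rescue them.

So the medium sets my schedule. I will grow a flask to confluence in IMDM with 10% serum, culture it for another week, filter the medium at 0.22 µm and keep it at 4°C. That puts recording more than a week away.

At 24 hours after transfection, I will lift the cells with Versene, then wash and resuspend them in this conditioned medium. They go straight through a 10 µm nylon mesh, whose cell-sized pores do most of the separating, so I need barely pipette. I will plate them sparsely in conditioned medium and record 12–16 hours later. I need several dishes, since each lasts only about 30 minutes in bath solution.

The evidence is qualitative and the relief only partial, so I should inspect the membranes and run a pilot before promising any numbers.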